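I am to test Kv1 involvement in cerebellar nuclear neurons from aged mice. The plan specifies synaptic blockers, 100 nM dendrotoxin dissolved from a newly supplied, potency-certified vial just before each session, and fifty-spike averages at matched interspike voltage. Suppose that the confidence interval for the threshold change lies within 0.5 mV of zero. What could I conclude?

A negative answer would rest on a reagent still being what it was when prepared. Solutions can change as they wait, and dendrotoxin aliquots may lose potency within weeks even when frozen, for reasons unknown. That would hide a channel's contribution, which is why nulls from stock beyond about four weeks need verification.

But that problem requires time stored after dissolving, and mine will have essentially none. There is no ageing stock to investigate.

I'll run the plan as written. Matching voltage keeps depolarisation from masking the usual 1.5 to 4 mV fall, and my interval would exclude it. I could conclude that dendrotoxin-sensitive channels contribute little to somatic threshold under these conditions.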